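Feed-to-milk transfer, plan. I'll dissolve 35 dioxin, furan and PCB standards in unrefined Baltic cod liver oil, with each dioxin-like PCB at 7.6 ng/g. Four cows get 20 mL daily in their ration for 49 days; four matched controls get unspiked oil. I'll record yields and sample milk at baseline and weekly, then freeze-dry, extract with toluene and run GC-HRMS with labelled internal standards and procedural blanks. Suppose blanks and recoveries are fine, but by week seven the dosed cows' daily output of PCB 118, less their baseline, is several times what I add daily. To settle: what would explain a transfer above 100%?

Cows don't make PCB 118, so sustained output above the dose means there is an input I haven't counted. Twenty mL of oil weighs about 18 g, so my spike supplies about 140 ng a day. Good blanks and recoveries argue against a laboratory source. Ordinary feed is largely covered by subtracting the baseline, provided the ration stays the same, and release from body fat would need marked weight loss to raise output much.

That leaves the carrier. Could it hold enough to rival the spike? Cod store PCBs in their liver fat, the Baltic is heavily contaminated, and this oil is unrefined. As a rough estimate, it could contain 100 to a few hundred ng/g of PCB 118, against my 7.6. That means about 2 to 5 µg a day. Even at an ordinary transfer of 30–50%, the milk would carry several times what I add, or more.

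The controls get the same oil, so their PCB 118 should rise almost as far. Subtracting their rise would correct the estimate in principle, but with four cows per group, the spike's small contribution would probably be lost in the variation. I should assay the oil for all 35 compounds and switch to a tested, clean vegetable oil before dosing.

The apparent transfer above 100% would come from PCB 118 already in the cod liver oil, which makes the true dose far larger than the one I calculated.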